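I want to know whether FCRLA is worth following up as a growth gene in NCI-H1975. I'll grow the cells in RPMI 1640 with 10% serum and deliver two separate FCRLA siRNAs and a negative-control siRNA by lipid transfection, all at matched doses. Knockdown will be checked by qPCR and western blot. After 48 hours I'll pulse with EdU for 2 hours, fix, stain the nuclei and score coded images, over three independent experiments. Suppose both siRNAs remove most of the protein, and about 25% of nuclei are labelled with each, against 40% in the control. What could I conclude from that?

EdU is incorporated into newly made DNA, so a 2-hour pulse labels the cells that are in S phase during that window. Because the score is a fraction of nuclei, it does not depend directly on how many cells are in the well. Lipid transfection delivers the siRNA, and can itself stress cells and slow their cycling. Could that produce the drop? The FCRLA wells would have to suffer more lipid stress than the control wells, but all receive the same reagent at matched doses for the same time. Any slowing from the lipid is already included in the control's 40%, and that figure indicates a culture that is still cycling well. It does not explain the gap.

I could therefore conclude that FCRLA supports proliferation of NCI-H1975 cells under these conditions. Labelling falls by 15 percentage points, a relative reduction of about 38%. Two separate siRNAs giving the same result, each with confirmed protein loss, make an off-target explanation unlikely, and coded scoring guards against observer bias. I would report the values from each of the three experiments, treating the experiment as the replicate.

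If the drop holds across those experiments, FCRLA is worth following up. The next steps would be a growth curve to measure the effect on cell number, a DNA-content profile to see where cells accumulate, and rescue with siRNA-resistant FCRLA as the start of mechanistic work.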